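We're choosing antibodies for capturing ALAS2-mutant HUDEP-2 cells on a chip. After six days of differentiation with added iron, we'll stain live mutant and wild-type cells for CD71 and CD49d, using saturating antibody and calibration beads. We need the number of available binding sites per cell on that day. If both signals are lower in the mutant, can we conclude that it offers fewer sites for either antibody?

The usual objection is that fluorescence comes in arbitrary units, but saturation and bead calibration take care of that.

Your design also resembles a known trap, in which two measurements pushed by one influence are taken as separate evidence for something else. Heme-deficient, iron-loaded erythroblasts can lose both CD71 and CD49d while remaining immature, so anyone inferring stage from the pair may rank the cultures in reverse.

That shift may well occur in your cells, but it only misleads when the proteins stand in for maturity. You want the binding sites themselves, and each stain measures its own. Whatever lowers them, the chip has fewer to grab. So yes, draw that conclusion, report sites per cell for each antibody, and choose accordingly.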